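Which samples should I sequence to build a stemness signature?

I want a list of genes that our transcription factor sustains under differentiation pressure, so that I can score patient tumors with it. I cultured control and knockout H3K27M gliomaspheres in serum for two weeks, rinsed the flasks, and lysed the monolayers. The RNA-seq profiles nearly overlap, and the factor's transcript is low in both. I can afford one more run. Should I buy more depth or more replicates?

Grow new cultures until floating spheres have had time to return, and sequence those spheres separately from the attached cells. Attached controls can silence the factor, so you probably compared two populations that both lacked it. Extra depth cannot fix that. Two weeks is generally too soon for regrowth, and rinsing removes whatever is floating.

Put a million cells that have never seen serum into each T25 with 10% FBS and no B27 or growth factors. Retain floaters when feeding, and sit out the die-off without splitting. Count spheres at weeks four to five, across three independent experiments, to see whether the genotypes separate before you pay for libraries.

Take RNA at baseline, day 3 and week 10. The last harvest should include control spheres, control adherent cells and knockout adherent cells, plus knockout spheres if any appear. Verify the factor's protein in each. Genes enriched in control spheres are your candidates, although some will merely reflect floating growth. The day 3 comparison helps identify early dependence on the factor.

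This pattern rests on few lines, so check another before scoring patients.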